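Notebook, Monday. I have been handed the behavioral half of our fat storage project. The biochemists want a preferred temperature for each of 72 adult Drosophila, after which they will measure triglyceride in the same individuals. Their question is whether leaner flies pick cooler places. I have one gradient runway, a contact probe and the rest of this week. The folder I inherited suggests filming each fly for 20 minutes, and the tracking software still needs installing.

I should give each fly three undisturbed minutes and take one probe reading where it sits. A fly on its own has generally made its choice by then, so filming for twenty minutes would return nearly the same number. Nobody has asked about movement, so I can skip the software.

What would the inherited plan cost? With two minutes of handling, 72 × 22 minutes is over 26 hours of testing. I would be working mornings through evenings, and since flies favor more warmth later in their day, the clock would add variation that could bury a link with fat.

At five minutes apiece, I can do 24 flies in two hours. I will use the same mid-afternoon slot on Wednesday, Thursday and Friday, checking the 18–30°C gradient after each fly.

The three-minute figure has only one laboratory behind it. Today and tomorrow I will compare 3, 10 and 20 minutes, using about a dozen spares for each and interleaving the durations. I will lengthen the trial only if drift could affect our conclusion.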